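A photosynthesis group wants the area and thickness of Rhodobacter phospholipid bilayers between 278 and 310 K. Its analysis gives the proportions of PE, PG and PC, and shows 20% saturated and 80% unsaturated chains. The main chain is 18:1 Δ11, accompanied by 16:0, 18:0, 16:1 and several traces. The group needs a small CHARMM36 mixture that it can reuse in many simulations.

The usual reduction keeps the dominant native species, but packing depends on the discarded chains too. Two requirements follow.

First, chain analysis counts tails. If lipid i has mole fraction xᵢ and Nᵢ tails, nᵢ of them in a given class, the measured fraction is Σxᵢnᵢ/ΣxᵢNᵢ. Let p be the share of two-tailed lipids bearing one saturated chain, with the rest bearing none. Then p/2 = 0.20, so p = 0.40. The other 60% must carry two kinked chains.

Second, assorted lengths and kink positions frustrate packing. Collapsing them into one chain removes disorder, favouring an overly thick, ordered bilayer on cooling. The replacement must therefore disrupt packing more than Δ11 does, which suggests the more central Δ9 bond. Within each headgroup's measured share, use 40% palmitoyl-oleoyl and 60% dioleoyl lipid.

This argument gives only the direction of a structural correction, and findings vary among laboratories. Test its size against the full composition, comparing area, thickness, trans fraction and their temperature slopes, with microsecond replicates at 278 K.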